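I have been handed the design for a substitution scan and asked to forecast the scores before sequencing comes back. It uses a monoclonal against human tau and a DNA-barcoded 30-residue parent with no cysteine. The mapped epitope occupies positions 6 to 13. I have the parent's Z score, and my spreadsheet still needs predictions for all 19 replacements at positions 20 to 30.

I could copy the parent's score down the column, but distance from the epitope does not guarantee neutrality. I will mark every cysteine variant lower. Extra avidity from dimers sounds appealing, yet loss is the default in PepSeq. For the other residues, I will centre my predictions on wild type with wide intervals in both directions. The supporting evidence is slim, so I cannot fix the penalty's size yet. When the reads arrive, I will divide each flanking cysteine variant's Z by the parent's and take the median.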